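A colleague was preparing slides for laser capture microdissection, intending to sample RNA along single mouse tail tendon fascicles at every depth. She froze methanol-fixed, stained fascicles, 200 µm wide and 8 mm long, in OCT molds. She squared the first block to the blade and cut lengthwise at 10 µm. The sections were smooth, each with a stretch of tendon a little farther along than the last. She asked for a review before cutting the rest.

The steady movement of the tissue across successive sections shows that the fascicle slopes inside the block. Squaring the face aligned only the OCT. Complete profiles number about (d − L tan θ)/t, using diameter, length, tilt and section thickness. Her possible twenty fall to six at 1° and vanish near 1.4°.

She should re-embed the remaining fascicles on a blade-cut surface. To make it, she should section plain OCT on the chuck until it is flat, then lock the head angle and mark the chuck's rotation. Next she should strip the old medium from a cold fascicle and lay it in full contact with that surface, because anything trapped beneath will recreate the slope. A little chilled OCT, frozen immediately without thawing the base, secures it. After retracting the head, reseating at the mark and letting the temperature equalize, she can collect from first contact. Both ends should arrive almost together.

RNA preservation is not established for this tissue, so she should check integrity in spare fascicles prepared both ways.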